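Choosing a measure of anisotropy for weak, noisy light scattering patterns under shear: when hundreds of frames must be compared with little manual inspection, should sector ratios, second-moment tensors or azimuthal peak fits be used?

Use a second-moment tensor over a fixed q annulus, in its purely angular form. This is equivalent to the second azimuthal Fourier harmonic, and it gives strength and direction without starting guesses or failed fits.

Subtract dark and blank images, average into about 36 angular bins, and fit I = a + b cos 2φ + c sin 2φ by linear least squares, which also handles masked angles. The anisotropy is √(b² + c²)/(2a), and the pattern angle is half of atan2(c, b).

The magnitude is biased upward by noise, so average b and c across comparable frames before combining them. Use isotropic frames of similar brightness to set a detection threshold, and ignore angles below it. Keep negative pixels after subtraction, and automatically flag saturation and low mean intensity.

The alternatives are better in particular cases:

- Sector ratios suit a known, fixed axis. Use sectors about 30° to 45° wide and take their difference over their sum, which is steadier than a raw ratio.
- Peak fits suit strong patterns where lobe widths or separate populations matter, but they chase noise in weak frames.
- A fourth harmonic is needed for four-lobed patterns, which can have zero second-harmonic anisotropy.

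Check the beam centre before running the batch, since a small offset on a steep radial profile creates false anisotropy. Narrow streaks from the glass can do the same, and one blank may miss them, so take blanks at several plate rotations and mask any streaks they show identically in every frame.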